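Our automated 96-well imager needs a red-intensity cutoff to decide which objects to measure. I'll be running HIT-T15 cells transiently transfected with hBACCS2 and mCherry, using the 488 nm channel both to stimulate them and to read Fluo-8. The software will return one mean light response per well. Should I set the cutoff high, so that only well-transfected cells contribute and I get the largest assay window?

A high cutoff would understate the light response and narrow your window. In HIT-T15 cells carrying hBACCS2 alone, the response drops as reporter brightness climbs. The actuator has to open endogenous Orai, and high expressers are limited by how much usable channel they have. Your software would select weaker responders in every well, and the averages would hide the trend.

The biggest gain comes from changing the plasmid to hBACCS2-IRES-ORAI1-IRES-mCherry. Expressing the species-matched channel from the same transcript gives many responders over the whole expression range.

Load the plate with 2.5 μM Fluo-8/AM in darkness 24–36 h after transfection, and run it at room temperature in Ringer's solution with 2 mM CaCl₂. Schedule each field for 488 nm exposures at 0.2 Hz, taking ΔF/F at 100 s. Have the software count and reject objects with high resting Ca²⁺ or out-of-range signals while retaining nonresponders.

Export per-cell values from the control wells of your first ORAI1 plate, find the red-intensity range with strong measured responses, and apply that range to every well.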